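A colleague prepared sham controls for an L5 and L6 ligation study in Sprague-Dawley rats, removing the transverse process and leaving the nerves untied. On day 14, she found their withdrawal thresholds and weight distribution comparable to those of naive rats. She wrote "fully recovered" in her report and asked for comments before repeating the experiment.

Most people would start with those tests, but neither reveals overreaction to already painful forces. In the repeat, she should rate responses from 0 (nothing) to 4 (licking or biting) through 100 g, preoperatively and at two weeks. She should calculate the area under max(mean rating − 1.2, 0), from the preoperative force rated 1.2 upward, and compare its change in operated sham paws with that in naive paws. A greater rise indicates persisting hyperalgesia. Evidence across laboratories is inconsistent, so she should check before claiming either outcome.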